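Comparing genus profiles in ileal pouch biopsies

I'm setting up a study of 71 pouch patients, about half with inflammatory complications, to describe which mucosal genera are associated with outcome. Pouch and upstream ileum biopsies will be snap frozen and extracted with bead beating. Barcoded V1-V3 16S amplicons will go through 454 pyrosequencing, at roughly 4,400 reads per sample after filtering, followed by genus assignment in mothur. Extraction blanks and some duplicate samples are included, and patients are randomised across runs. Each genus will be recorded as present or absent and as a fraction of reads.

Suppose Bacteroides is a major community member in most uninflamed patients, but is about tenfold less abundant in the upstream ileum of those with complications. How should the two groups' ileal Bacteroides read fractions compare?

The Bacteroides signal begins as cells in the mucus and on the surface of the biopsy. Some loosely attached material is lost during endoscopy, so the sample represents the adherent community, which is the intended target. Snap freezing may kill or rupture cells, but their DNA remains with the tissue. Bacteroides lyses readily, and bead beating also releases DNA from the tougher organisms that contribute to the denominator. Standard V1-V3 primers amplify the genus adequately, and the reads classify well.

The first risk is that extraction, 16S copy number, amplification and filtering each favour some organisms over others. These biases can shift the measured percentage, but both groups pass through the same steps, with patients randomised across runs. Erasing the difference would require roughly tenfold better recovery of Bacteroides specifically in patients with complications, and nothing here suggests that.

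The second risk is that the signal is lost when reads are sampled. As a rough illustration, 20% of 4,400 reads is 880, while 2% is 88. Both are comfortably measurable and far above ordinary barcode misassignment. Only patients with extremely low fractions would be scored as negative.

The third risk arises when counts become fractions, because information about total load is discarded. If every organism fell tenfold together, the Bacteroides fraction would not change. However, the supposition concerns its standing as a community member, which is most naturally read as relative abundance, and no general collapse is indicated.

Ileal Bacteroides read fractions should therefore be markedly lower in patients with complications, at roughly one tenth of the uninflamed value, with considerable variation between individuals. Presence or absence will probably separate the groups less clearly, since a tenfold reduction can still leave dozens of reads.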